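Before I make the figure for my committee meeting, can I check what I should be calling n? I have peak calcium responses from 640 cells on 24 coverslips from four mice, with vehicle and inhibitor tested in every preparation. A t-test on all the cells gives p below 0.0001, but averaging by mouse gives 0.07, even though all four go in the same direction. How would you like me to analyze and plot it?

Your n is four mice. Cells from one coverslip or animal aren't independent, so the test on 640 cells greatly overstates your certainty. I'd analyze it this way:

1. Average the cells on each coverslip, then average the coverslips for each mouse and treatment. This gives four vehicle and inhibitor pairs without letting crowded coverslips dominate.

2. Run a two-tailed paired t-test on those pairs. Check whether your 0.07 came from an unpaired test, which would waste the advantage of testing both treatments in every preparation. If you expect proportional inhibition, use the logs of the mouse means, but choose on that basis rather than by which p is smaller.

3. Report the mean difference or percentage change with its 95% confidence interval, so the committee can see how large the effect might be.

4. Plot individual cells as small, faint dots colored by mouse, with the mouse means as large symbols and a line joining each pair. This is often called a SuperPlot. If it looks crowded, show the 24 coverslip means in place of the cells.

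5. Write in the legend, "n = 4 mice (24 coverslips, 640 cells); paired t-test on mouse means," and give the exact p value.

A mixed model is a good alternative if coverslip numbers are very uneven. It should include coverslip nested within mouse and let the treatment effect vary by mouse, though with four animals it will usually tell much the same story. Skip the Wilcoxon test, since four pairs cannot give a two-sided p below 0.125.

If the paired result remains 0.07, say that all four preparations changed in the same direction and the effect size is still uncertain. That is perfectly respectable for a committee meeting. Bring a proposed sample size for a confirmatory set, based on the variability of the paired differences and the smallest effect you care about, rather than adding mice until p crosses 0.05.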